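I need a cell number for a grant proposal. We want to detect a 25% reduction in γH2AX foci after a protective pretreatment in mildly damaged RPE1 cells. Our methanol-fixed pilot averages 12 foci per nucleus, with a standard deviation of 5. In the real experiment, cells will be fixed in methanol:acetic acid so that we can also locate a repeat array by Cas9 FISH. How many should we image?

Your pilot predicts the real experiment only if you stain before the acid. Otherwise histones are extracted, mild-damage counts approach zero, and extra cells will not rescue the comparison.

Fix in methanol for 5 minutes at −20°C, wash, block in 1% BSA, and complete the primary (overnight, 4°C) and fluorescent secondary (one hour, room temperature). Then refix in fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS and perform FISH at 37°C. The finished stain needs no crosslinker.

With that order, use your pilot counts without a discount. For 80% power at a two-sided 5% level, n ≈ 16 × SD²/difference² = 16 × 25/9, or about 45 cells per group. That ignores variation between cultures, so start with 50 per condition in each independent replicate, and let the between-replicate variance set the number of replicates.

Contrast and measured colocalization may decline, so set thresholds on fully processed cells. Experience differs among labs, so budget for checking post-FISH counts against methanol-only counts at your dose.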